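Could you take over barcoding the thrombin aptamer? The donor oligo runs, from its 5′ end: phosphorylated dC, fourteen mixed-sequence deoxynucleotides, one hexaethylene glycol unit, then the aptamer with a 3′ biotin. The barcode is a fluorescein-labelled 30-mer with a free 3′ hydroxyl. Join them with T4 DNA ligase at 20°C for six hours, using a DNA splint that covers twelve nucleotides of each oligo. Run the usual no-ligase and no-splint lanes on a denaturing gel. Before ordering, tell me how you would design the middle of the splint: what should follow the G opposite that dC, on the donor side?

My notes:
I need to see what the splint actually touches. The phosphorylated dC is donor position 1, the mixed sequence occupies positions 2 to 15, and the hexaethylene glycol comes after that. A twelve-base arm pairs with positions 1 to 12. That leaves three ordinary nucleotides before the spacer, so the splint never reaches it and has nothing to bridge or skip.

Could the spacer still bother the ligase? The enzyme needs a properly paired nick with several base pairs of normal duplex on either side. Here it gets twelve each way, with the glycol fifteen residues from the junction. The biotin is farther off still, and usefully blocks the donor's 3′ end. The barcode's hydroxyl is stated to be free, so its fluorescein isn't occupying the reacting group.

The aptamer can fold into a G-quadruplex, but it sits beyond a flexible linker and contributes none of the splint's binding site. I have no reason to unfold it or alter the buffer. Twelve-base arms of mixed sequence should also hold at 20°C in magnesium-containing ligase buffer, and six hours is ample for sealing a nick.

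Then there is what ends up on the gel. The splint comes off under denaturing conditions, and unreacted donor has no fluorescein, so the fluorescence scan should show free 30-mer and a clearly slower product. The spacer and biotin may shift its apparent size, but the two planned control lanes will identify a ligation-dependent band.

I'm confident a plain, fully complementary 24-mer is right. Moving from the G into the donor side, the next base is the complement of donor position 2, continuing through position 12, with no gap, filler or spacer. Since the strands are antiparallel, the order will read, from 5′ to 3′, the reverse complement of donor positions 2 to 12, then G, then the reverse complement of the barcode's last twelve bases. I'll send that design back and run the ligation as specified.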